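When are three tests worth only one? Expose a yeast to a killer strain, and look for clearing, stained dead cells and fewer colonies. All can be negative while the cells respond by changing shape, because each asks only about growth or survival.

Or time protein export by unhooking a fluorescent cargo inside long-starved cells. It can run late when other assays don't, possibly because unhooking is slow. Any other cargo on that hook carries the same doubt. Tests with a common weakness aren't independent witnesses.

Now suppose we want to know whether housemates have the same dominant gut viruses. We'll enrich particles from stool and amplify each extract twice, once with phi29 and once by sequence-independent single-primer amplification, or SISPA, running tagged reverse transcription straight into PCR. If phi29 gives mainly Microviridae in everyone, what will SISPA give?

Look for the hook. Both methods see only what random primers can get onto. Phi29 favours these small single-stranded circles, and reverse transcription probably prefers single strands too. Double-stranded phages, like the shape change, could be overlooked twice, making our housemates seem more alike than they are.

So expect Microviridae again. You couldn't deduce the amount, but direct SISPA can match or exceed phi29's share without a second-strand step. Removing phi29 doesn't tell you whether that share is an artifact. Laboratories differ on this, so check it yourselves. Keep some unamplified extract, and count the main single- and double-stranded phages by quantitative PCR before calling either dominant.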